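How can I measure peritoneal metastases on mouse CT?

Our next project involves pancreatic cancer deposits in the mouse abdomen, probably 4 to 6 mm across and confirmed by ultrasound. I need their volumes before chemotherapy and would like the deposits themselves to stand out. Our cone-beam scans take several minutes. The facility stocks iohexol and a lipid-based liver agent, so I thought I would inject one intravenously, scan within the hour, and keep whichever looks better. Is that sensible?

Scanning within the hour could make you reject both. On scans lasting minutes, 150 µl of intravenous iohexol gives no contrast in primary pancreatic tumours. The liver agent Fenestra LC also looks unpromising at one hour, showing vessels without a clear tumour boundary. However, it accumulates in the tumour, which is unevenly bright at 24 hours.

That behaviour is known for spontaneous primaries in KPC mice imaged by SARRP cone-beam CT. Metastases need their own check, as would any other lipid agent, so read the label on your bottle. I would test Fenestra LC this way.

1. Choose a few mice with confirmed deposits and take baseline scans. On a SARRP, 60 kV, 0.8 mA and 1440 projections are workable and deliver approximately 6 cGy.
2. Give the agent intravenously, using the supplier's dose for the first attempt.
3. Wait until the same time next day and rescan with identical settings. This is the most important change to your plan.
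4. Search the known sites for masses with patchy uptake. Use shape and position to rule out liver and spleen, which brighten as well.
5. Outline each deposit in full, keeping its faint portions. An intensity cutoff could discard real tumour, and you cannot assume that fibrotic areas with little blood supply will enhance. A bright focus alone does not prove cancer.
6. Dissect out the deposits and scan them alongside liver, kidney and neighbouring tissue to confirm where the signal lies. For reference, excised primaries range from kidney-like to liver-like brightness.

If you later image the same animals repeatedly, see how much contrast persists before topping up, because primaries can remain visible for at least six days.

Replace your same-day comparison with this overnight check, and use the agent for the chemotherapy project provided the enhancement coincides with the deposits and separates them from nearby tissue.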